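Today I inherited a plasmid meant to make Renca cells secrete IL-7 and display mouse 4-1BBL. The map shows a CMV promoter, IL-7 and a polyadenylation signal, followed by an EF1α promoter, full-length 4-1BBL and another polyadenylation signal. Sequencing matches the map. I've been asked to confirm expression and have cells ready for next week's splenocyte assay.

Seeing a cytokine ahead of a type II ligand makes me pause. When 2A joins them in one reading frame, that order can nearly erase surface ligand while secretion carries on, and I would move the ligand to the front. Here, though, each gene has its own promoter and polyadenylation signal. The ligand is translated from its own message, so that concern doesn't apply. I'll transfect the plasmid as it stands, do the routine surface stain and IL-7 ELISA at 48 hours, and then set up the splenocytes.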